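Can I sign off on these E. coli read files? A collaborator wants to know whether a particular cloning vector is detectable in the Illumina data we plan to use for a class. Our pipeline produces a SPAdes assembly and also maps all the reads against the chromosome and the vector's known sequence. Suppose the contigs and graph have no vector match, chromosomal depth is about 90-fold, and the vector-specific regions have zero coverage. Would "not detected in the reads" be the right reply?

Yes, that is the right reply, and your pipeline already supplies what you need for it.

The time to worry about a negative is when it rests on the assembly alone. With E. coli short reads, SPAdes can discard a complete plasmid from both its graph and the contigs built from that graph, although the reads hold enough information to reconstruct it. Someone who had searched only those two outputs would still have an open question.

Your mapping uses all the reads, so its result does not depend on anything the assembler kept or left out. A vector that had been sequenced and then dropped during assembly would still show coverage across its specific regions. In your case those regions are empty, while 90-fold chromosomal depth shows that the library was well sampled. Your collaborator is asking about the contents of these files, which is exactly what that comparison measures.

Go ahead and sign off, telling your collaborator that the vector was not detected in the reads.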